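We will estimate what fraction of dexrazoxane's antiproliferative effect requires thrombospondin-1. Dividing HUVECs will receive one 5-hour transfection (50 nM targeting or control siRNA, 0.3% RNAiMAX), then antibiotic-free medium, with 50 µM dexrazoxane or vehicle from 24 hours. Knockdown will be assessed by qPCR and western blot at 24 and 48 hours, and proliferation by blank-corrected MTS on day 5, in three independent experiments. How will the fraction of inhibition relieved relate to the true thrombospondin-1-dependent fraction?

Let's put the timings side by side. We transfect on day 0, add drug on day 1, last check knockdown on day 2 and read growth on day 5. Three of our four treatment days therefore come after the last evidence that thrombospondin-1 is suppressed.

HUVECs double roughly every 24 to 36 hours, so five days allows about three to five doublings. That dilutes the siRNA roughly 10- to 30-fold before we count degradation. Starting at 50 nM gives us some reserve, but silencing in dividing cells usually peaks around days 2 to 3 and weakens over days 4 to 7. Rescued cells dilute their siRNA fastest, while returning thrombospondin-1 is secreted and accumulates around them.

How much would that matter? Suppose, for illustration, that the inhibition depends entirely on thrombospondin-1, and we block 90% of its effect for two treatment days but only 50% for the next two. We would recover about 70% of the lost log growth and wrongly assign the rest to another mechanism. Even steady 90% knockdown could leave a small shortfall.

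The drug has a clock too, because dexrazoxane hydrolyses in warm medium over hours to roughly a day. A single dose would concentrate its action in the well-silenced period and lessen the bias, although induced thrombospondin-1 expression may outlast it. Replenishing the drug would make fading knockdown matter more. We also need sparse seeding, since vehicle wells that reach confluence would compress the measured inhibition.

We should expect the fraction relieved to underestimate the true dependent fraction, by an amount the 24- and 48-hour checks cannot tell us. Partial rescue would not establish a second mechanism. We should either read growth by about 72 hours or retransfect both groups around day 2 to 3, then measure cellular and secreted thrombospondin-1 in drug-treated wells through to the endpoint.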